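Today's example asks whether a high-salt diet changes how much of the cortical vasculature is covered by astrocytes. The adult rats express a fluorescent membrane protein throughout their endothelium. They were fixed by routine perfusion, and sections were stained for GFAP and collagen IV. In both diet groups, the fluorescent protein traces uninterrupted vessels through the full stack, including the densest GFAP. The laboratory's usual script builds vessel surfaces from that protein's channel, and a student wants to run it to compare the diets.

Build the vessel surface from a signal that shows the whole vessel, however heavily it is wrapped. That step sets your denominator, and the student's script already does it.

You might hesitate on seeing rat brain, GFAP and collagen IV together. After perfusion fixation, the most thickly wrapped segments in adult rats often show weak or absent collagen IV staining, even in healthy animals. If collagen defines the vessels, those segments vanish from the calculation and you underestimate coverage. But look at which channel this script reads. It uses a protein made by the endothelium itself, visible right through the wrapped regions. Collagen never enters the calculation, and the animals received no vessel-filling material that might disturb GFAP staining. So we carry on as usual.

First, generate the outer endothelial surface from the reporter channel, applying the same segmentation rule to every animal. GFAP should play no part in drawing it.

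Second, identify the GFAP-positive processes in their own channel, with the diet labels hidden from whoever sets the threshold.

Third, decide what counts as contact. Basement membrane, and in places a mural cell, lies between endothelium and astrocyte, so the signals need not overlap. Measure their separation where processes are plainly apposed, choose your distance accordingly, and hold it constant across diets.

Fourth, add up the vessel surface lying within that distance of GFAP for each rat. Divide by that rat's total sampled vessel surface and multiply by one hundred.

Finally, compare the diets with one value per animal. Remember that this number describes GFAP near vessels, and a question about endfoot swelling would call for electron microscopy. For the question the student has asked, the script can run unchanged.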